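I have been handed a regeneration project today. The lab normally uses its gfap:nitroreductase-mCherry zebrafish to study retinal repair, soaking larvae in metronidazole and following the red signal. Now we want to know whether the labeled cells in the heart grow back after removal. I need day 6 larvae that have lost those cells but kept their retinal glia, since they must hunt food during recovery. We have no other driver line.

A quick verdict that we need a new promoter would overlook the delivery route. Metronidazole injected into the caudal vein reaches the heart before dispersing, so whole-body dilution can understate cardiac exposure, while the eye may receive too little for ablation. I will inject drug or vehicle during days 3 to 5, seeking the lowest effective dose. On day 6, I will calculate 1 − treated mean / vehicle mean from each organ's background-subtracted fluorescence. Support for retinal sparing is limited, so I must verify it before following regrowth.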